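A nearly blank gel lane can result from adding a working protein. In reconstituted yeast mismatch repair, the polymerase makes background product with help from a sliding clamp. Add slightly more mismatch sensor than clamp, and that product almost vanishes, possibly because the sensor ties up the clamp. Varying the sensor-to-clamp ratio would test that idea.

My note on this reading is that a component's performance can depend on who else wants its partner. Now for my own job.

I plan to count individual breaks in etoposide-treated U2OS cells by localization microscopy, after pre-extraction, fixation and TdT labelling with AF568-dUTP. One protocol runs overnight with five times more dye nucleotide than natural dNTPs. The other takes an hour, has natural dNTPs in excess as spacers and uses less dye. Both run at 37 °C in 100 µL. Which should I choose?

I again have two users of one partner, so favouring either should cost the other. TdT is my clamp, the dye nucleotide my polymerase, and the natural dNTPs my sensor. Knowing who wins takes a fact about TdT, which appears to add bulky dye nucleotides much more slowly. The short protocol loses signals, probably because some ends get tails with no dye at all. I would underestimate etoposide's damage by an unknown amount.

The clamp example might suggest simply adding enzyme, but that wouldn't change the nucleotide ratio. I'll take the overnight protocol, with 50 µM dye-dUTP and 10 µM total dNTPs, for about 12 hours at 37 °C, dark and well humidified. Those values rest on limited evidence, so I'll vary dNTPs and time on identically treated coverslips, looking for a plateau in background-subtracted counts with a low no-TdT control.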